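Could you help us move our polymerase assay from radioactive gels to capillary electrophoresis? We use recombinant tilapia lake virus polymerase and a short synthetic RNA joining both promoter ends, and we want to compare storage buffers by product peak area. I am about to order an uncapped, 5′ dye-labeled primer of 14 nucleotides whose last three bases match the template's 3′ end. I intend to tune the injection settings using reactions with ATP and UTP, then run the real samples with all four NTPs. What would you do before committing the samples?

Settle the primer's overlap first, because your tuning reactions could give a peak that disappears in the real samples.

1. Choose the overlap from the template's position in the pre-initiation structure. Counting from the 3′ end, this enzyme holds base 1 at −1, base 2 at +1 (the incoming nucleotide site), and base 3 in a separate pocket. A third match looks more stable on paper but targets an unavailable base. Order a 13-nucleotide version lacking your last base, so that it ends opposite base 2. Keep the original for comparison.

2. Run each primer with ATP and UTP, then with those plus CTP, and finally with all four NTPs. This is the decisive check. CTP pairs with base 2 and probably outcompetes a poorly seated primer, so three matches can give weak product without CTP and none with it. If a peak vanishes instead of shifting to a longer product, use the shorter overlap. Changing the injection will not repair the reaction.

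3. Include a no-primer reaction and one primed by a dinucleotide complementary to bases 1 and 2. Your dye reports only the labeled primer, so read these controls by radiolabel incorporation on your old gels. Expect no detectable unprimed RNA, which does not rule out CTP binding. Dinucleotide extension shows that the enzyme is active even if your primer fails.

4. Confirm the register by withholding one NTP. Product length equals primer length plus the last template position copied, minus the overlap. If copying stops after position 8, your shorter primer should give 13 + 8 − 2 = 19 nucleotides. Use RNA standards carrying the same dye. Misincorporation may add peaks about two nucleotides longer. The complete mix may give two long products about ten nucleotides apart, possibly from stopping before or reading through the bound 5′ hook.

The primer effect rests on qualitative gels with one primer pair, and competition is inferred, so repeat step 2 before comparing buffers.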